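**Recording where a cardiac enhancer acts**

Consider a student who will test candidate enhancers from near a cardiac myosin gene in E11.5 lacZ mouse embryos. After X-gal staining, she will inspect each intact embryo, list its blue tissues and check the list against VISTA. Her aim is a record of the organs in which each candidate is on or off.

A matching annotation does not settle the liver. Some enhancers catalogued as heart-specific are active there too, judging from expert inspection and unquantified pictures of single embryos. She should rescore each liver deliberately, with annotations hidden, especially for candidates accessible in fetal liver, although closed chromatin is no guarantee of inactivity. She should then section a few apparent negatives beside a known liver-positive embryo, which must stay blue, and a stained nontransgenic, whose liver must be unstained. If only sections reveal reporter stain, such embryos need sectioning before a negative call. Otherwise, she should continue with attentive whole-mount scoring.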